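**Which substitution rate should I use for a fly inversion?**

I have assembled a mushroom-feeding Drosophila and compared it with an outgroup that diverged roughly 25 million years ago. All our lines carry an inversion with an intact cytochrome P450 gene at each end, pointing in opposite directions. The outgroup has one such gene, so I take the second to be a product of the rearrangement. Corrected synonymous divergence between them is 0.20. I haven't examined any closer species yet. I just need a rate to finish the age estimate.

**Accepted answer**

Use about 0.011 per site per million years. Then T = K/(2r) = 0.20/0.022, or about 9 million years, but that is when the genes duplicated. The inversion could be much younger.

Your lineage had 25 million years in which to acquire a tandem pair that the outgroup lacks. A later inversion between those genes would give exactly your arrangement. One event sounds more economical, but breaks between duplicates happen too readily to ignore, and intact P450s are good suspects. The evidence is too limited to supply a frequency or correction factor, so check your own locus.

The most useful step is to score closer species for the inversion and map them onto a dated tree. Its origin normally lies on the branch leading to all the carriers. Look for side-by-side copies in the noncarriers, and place the duplication with a P450 gene tree. Also align your breakpoints, noncoding DNA included. Adopt 9 million years only if it fits that branch and you find signs of staggered breaks, such as shared intergenic sequence and truncated genes.

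Until then, write: "Assuming no subsequent gene conversion, the inversion is at most about 9 million years old, and the duplication may predate it."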